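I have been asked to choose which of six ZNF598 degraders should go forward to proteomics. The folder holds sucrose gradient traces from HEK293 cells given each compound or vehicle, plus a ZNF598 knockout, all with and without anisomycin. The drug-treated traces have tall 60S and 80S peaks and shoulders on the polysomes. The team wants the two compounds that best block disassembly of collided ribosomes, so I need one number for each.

Those halfmer shoulders are tempting, but they persist without ZNF598, so scoring them would make good degraders look weak. I will report them separately. An effective compound should keep polysomes higher and both 60S and 80S lower under anisomycin. For each of these three fractions of ribosomal absorbance, I will take Δ as stressed minus unstressed, then calculate inhibition as 100 × (Δvehicle − Δcompound)/(Δvehicle − Δknockout). I will rank on the average of those whose controls separate well beyond noise. This score is unvalidated for degraders, so I must check that its components agree.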